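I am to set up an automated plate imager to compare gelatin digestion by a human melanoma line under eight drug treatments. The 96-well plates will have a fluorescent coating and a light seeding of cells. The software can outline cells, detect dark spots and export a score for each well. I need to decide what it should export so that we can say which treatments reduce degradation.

A quick export of spots inside cell outlines could label a drug inactive when it has nearly abolished degradation elsewhere in the well. Total spots would hide which compartment changed. In one mouse melanoma line, spots away from cells can change far more than spots beneath each degrading cell. That isn't established for human melanoma, so my plates must show whether distant spots occur at all.

The layout comes first. I need equal cell numbers, open gelatin in every well and one incubation time; 24 hours works for the mouse cells. I'll reserve coated wells without cells and process them identically to estimate false spots.

The important software choice is to detect spots across the whole image, then sort them by the cell mask. Cell-free area is field area minus thresholded cell area. Each well gets the percentage of degrading cells (100 × cells with underlying spots ÷ all cells), local activity (underlying spots ÷ degrading cells) and distant activity (outside spots ÷ cell-free area). That last denominator matters because wells may end up with different amounts of open gelatin.

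If a drug lowers distant activity, I still won't know why. It might reduce protease delivery on vesicles, or the cells might leave fewer footprints. I'll track live cells on the same coating, every 10 minutes for 16 hours. If the wells with more spots have faster cells, travel remains a confound. Matching speeds would argue against extra travel, though cells that degrade more could still leave more footprints.

Any proposal about secretion also needs zymography and immunoblots of serum-free conditioned medium, loaded by cell count, followed by depletion of the candidate protease and all three readouts again. Even those test only release and dependence, without proving that released protease made the spots.

I'll export all three readouts. If distant counts exceed the empty wells, I'll judge drugs on both compartments. If not, I'll use under-cell scores and note that diffuse activity could be invisible.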